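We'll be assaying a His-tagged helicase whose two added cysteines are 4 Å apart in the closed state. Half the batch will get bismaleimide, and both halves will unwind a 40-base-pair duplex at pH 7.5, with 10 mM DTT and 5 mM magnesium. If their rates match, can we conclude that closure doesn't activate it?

That inference requires the untreated half to lack what you're adding. An input that's already present gains little from a second helping, however much it matters. Cell biologists meet this with platelet lysate, a medium supplement that can itself trigger interferon signalling and probably blunts apparent drug responses.

In your case, the cysteines may join each other. Equal rates could mean that both halves are held closed, and you'd be dismissing real activation.

Such a disulfide apparently survives 10 mM DTT, on evidence from a single helicase, so presume that your control is locked. Before concluding anything, take both halves and wild type from 0 to 150 mM fresh DTT, including several points above 50 mM. Bismaleimide resists DTT, so a fall in the untreated half alone implicates a disulfide. Compare rates at the lowest concentration where their ratio stops falling.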